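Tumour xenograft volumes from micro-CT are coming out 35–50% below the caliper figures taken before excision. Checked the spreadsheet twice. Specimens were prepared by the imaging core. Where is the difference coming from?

Most likely the tumours shrank during preparation, and the calipers overestimated them to begin with. Losing 35–50% of volume takes only 13–21% in each dimension.

1. Preparation shrinkage is my first suspect. Ethanol dehydration, wax embedding and strong or prolonged unbuffered Lugol's iodine can each remove tens of percent of the volume. Ask the core for the fixative, stain, concentrations, times and scanning medium. Next time, keep specimens aqueous and use buffered Lugol's, or stabilise them in hydrogel.

2. Calipers usually read high. They include skin and fat, and length × width²/2 assumes the tumour is as deep as it is wide. Just 1 mm of skin on a 10 mm reading means the true volume is 27% lower. Subtract a skinfold and measure depth where possible.

3. Segmentation may be missing tissue. A threshold can exclude an unstained centre or necrotic areas, and cysts may have drained at excision. Overlay the mask on central slices, then fill holes or trace the outer boundary. Check the imported voxel size against the scan log too.

The quickest test is excision weight, if recorded, since 1 mg is about 1 mm³. Weights near the caliper volumes point to preparation or segmentation, while weights near the CT volumes point to the calipers. Anything in between suggests both.

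Without weights, measure length and width on the CT of five or six tumours and apply your caliper formula. The gap between that and the segmented volume reflects shape or segmentation, and the remaining gap to the caliper figure is mostly skin and shrinkage. To separate those, weigh and photograph two or three fresh tumours beside a ruler, repeating after each of the core's steps.

Your existing data should still support comparisons if all specimens were prepared alike and the CT to caliper ratio is similar across groups. Report the CT values as processed ex vivo volumes, without a blanket correction.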